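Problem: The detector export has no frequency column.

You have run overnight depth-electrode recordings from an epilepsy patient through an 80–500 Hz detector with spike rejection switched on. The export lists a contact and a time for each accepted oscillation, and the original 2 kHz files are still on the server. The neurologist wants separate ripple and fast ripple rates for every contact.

Solution: Get frequencies from the original files. Brief bursts below 80 Hz leak through even steep filters, pass spike rejection, and resemble ripples once filtered. They can make up a fifth of detections, though you should measure your own share.

Stockwell-transform one unfiltered second around each event and read the spectrum where the filtered envelope is largest. Find the peak between 60 and 500 Hz, removing any 60 Hz hum first. Starting at 80 Hz would hide the slower peaks again. Report gamma (below 80 Hz) separately from ripples (80 to under 250 Hz) and fast ripples (250–500 Hz).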